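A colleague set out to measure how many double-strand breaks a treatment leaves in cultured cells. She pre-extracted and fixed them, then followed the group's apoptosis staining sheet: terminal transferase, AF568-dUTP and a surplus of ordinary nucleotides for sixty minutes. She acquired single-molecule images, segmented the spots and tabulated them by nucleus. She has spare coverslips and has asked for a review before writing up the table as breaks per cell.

The table probably undercounts, and the labelling should be repeated. Apoptosis staining tolerates missed ends because fragmented nuclei contain so many. Here each end matters. The transferase, TdT, apparently incorporates ordinary nucleotides far more readily than dye-bearing ones, so a surplus of them and a brief reaction can leave whole tails dark. Bright spots elsewhere say nothing about those ends, and no segmentation setting will recover them.

The repeat should run as follows.

1. Take pre-extracted, fixed and washed coverslips.
2. Put the dye in excess. Each needs about 100 µL of TdT buffer with 50 µM AF568-dUTP, 10 µM total natural dNTPs and roughly 4 µL of kit enzyme.
3. Extend the reaction to 12 hours at 37 °C, thoroughly humidified and protected from light.
4. Rinse three times with PBS, block for 30 minutes, and only then do any EdU click reaction or immunostaining.
5. On equally damaged samples, try several dNTP levels and durations. Adopt conditions where background-subtracted counts plateau and coverslips lacking TdT remain low.
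6. Test specificity, since other 3′ ends, including those at replication sites, can be tailed. Overlap with Ku or MRE11 should rise after an hour of 200 ng/mL neocarzinostatin, but not after four hours of 1 mM hydroxyurea.
7. Allow for crowding by randomly repositioning one channel's clusters within each nucleus about 20 times. Divide observed overlaps by the randomized mean, so that chance equals 1, and compare with untreated cells.

Steps 2 and 3 matter most. Their support is qualitative and comes from a single laboratory, the competition is inferred, and reading 10 µM as the total is a starting assumption, hence step 5. She cannot rescale her old table because the size of the loss is unknown. Even the new values should be reported as detected clusters.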